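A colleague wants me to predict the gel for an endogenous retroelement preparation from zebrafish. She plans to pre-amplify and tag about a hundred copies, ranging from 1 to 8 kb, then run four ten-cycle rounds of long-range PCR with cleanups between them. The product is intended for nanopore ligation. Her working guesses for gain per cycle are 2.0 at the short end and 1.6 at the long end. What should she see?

This asks me to extend assumed rates across a process with several fresh starts. Repeated multiplication turns a slightly wrong assumption into a hugely wrong answer, and the formula has no term for whatever the restarts accomplish.

Her numbers give about 7,500 to one in favour of the shortest form. If I promised her a lone bottom band, she might abandon a workable preparation or lose rare copies by cutting it into fractions.

What I know from proviruses in human DNA is that four purified ten-cycle rounds leave bands from 0.7 to 10 kb, and enough material to ligate. Fresh reagents and fewer primer artifacts probably account for it. My forecast is therefore several bands reaching full length, though in zebrafish that remains a suspicion.

I'll suggest one pilot with ten-minute extensions at 65°C, using 1.0× beads between rounds and passing on 10 µl of each 30 µl eluate. Since brightness reflects mass, she should also compare deduplicated read lengths with a small limiting-dilution set. Unless that exposes missing long forms, she should leave the mixture whole.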